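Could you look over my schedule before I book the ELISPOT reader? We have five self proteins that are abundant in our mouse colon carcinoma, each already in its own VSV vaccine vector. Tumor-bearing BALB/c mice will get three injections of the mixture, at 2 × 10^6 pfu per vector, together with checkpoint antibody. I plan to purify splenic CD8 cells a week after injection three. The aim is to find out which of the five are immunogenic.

Book your main session for about 30 days after injection three. Your current date catches the antiviral response, whereas CD8 cells recognizing self may need several more weeks to become measurable, especially with the dose split five ways.

1. Assign mice now to day 10 and day 30 harvests.
2. Give each harvest irrelevant-antigen controls with identical total pfu and antibody.
3. Select on day 30 counts above control.
4. Retry negatives alone at 10^7 pfu.

This schedule rests on sparse evidence. Use day 10 to see your own model's trend, and eliminate nothing on it.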